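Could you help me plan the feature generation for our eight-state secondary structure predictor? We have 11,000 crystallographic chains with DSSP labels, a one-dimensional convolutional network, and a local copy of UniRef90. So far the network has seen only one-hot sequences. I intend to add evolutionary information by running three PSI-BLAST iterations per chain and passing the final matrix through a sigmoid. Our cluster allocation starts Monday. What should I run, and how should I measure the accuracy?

Run two iterations and give the network both profiles. Later rounds recruit distant relatives whose local structure can differ from your query's, which probably dilutes the signal. Expect round 3 alone to cost one or two percentage points relative to the early pair, with further rounds costing more.

1. Split the data first. Reserve test chains below 25% identity to every training and validation chain.

2. Search each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and name the output with `-out_ascii_pssm`. You want the profile built from each round's hits. Without the last-round flag, the saved profile lags one round behind.

3. Allow thousands of hits, for example with `-max_target_seqs 5000`, because keeping only the top few discards useful variation. An inclusion E-value of 0.001 is a conventional starting point, though not a demonstrated optimum.

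4. Before Monday, confirm on a few chains that both files appear. When a search converges early, use its first profile twice.

5. Take the 20 log-odds columns from each file and concatenate them, giving 40 profile features per residue alongside your one-hot encoding. Avoid the percentage columns, which can cost a couple of points. Skip the sigmoid too, since it makes strong scores look alike, although its penalty is small and less certain.

6. Results are mixed across labs, so check these choices on your validation set. Compare each round alone with the stack, and raw scores with sigmoid scores. Train with several seeds and bootstrap over chains to judge small differences. If many chains have few hits, try appending round 3 on a subset. Otherwise, it will probably just add computation.

7. Freeze the choices and evaluate once on the test set. Report that figure, because heavily reused validation data can overstate accuracy by a few points.

Revisit the settings if you change architecture or move to a small database.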